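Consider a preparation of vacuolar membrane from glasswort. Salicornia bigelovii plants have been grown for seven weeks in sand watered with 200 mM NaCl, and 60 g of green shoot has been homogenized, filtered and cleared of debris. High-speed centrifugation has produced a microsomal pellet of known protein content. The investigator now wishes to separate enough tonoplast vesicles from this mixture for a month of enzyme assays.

The customary procedure collects vesicles floating on 22% (w/w) sucrose, which assumes that tonoplast is lighter than 1.09 g/mL. In these shoots it bands at an estimated 1.11–1.13 g/mL, or 26–31% sucrose, so most would sink through. That estimate rests on limited evidence, and the membrane should be located before steps are chosen.

Prepare microsomes in buffer matched to sap osmolality with sucrose. Centrifuge them on a continuous 20–45% gradient at 100,000 × g for about 14 hours at 4°C. Divide the gradient into twelve equal fractions, read each by refractometry, and immunoblot for V-ATPase (tonoplast), P-type H⁺-ATPase (plasma membrane) and PsbA (thylakoid). Check endoplasmic reticulum and mitochondrial markers too, since denser cuts risk more contamination.

Express each fraction's V-ATPase as a share of the total as well as per milligram of protein, because a clean band may contain very little tonoplast. Pool the peak. For subsequent preparations, use one step just lighter and another just denser than the measured peak, and harvest their interface.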